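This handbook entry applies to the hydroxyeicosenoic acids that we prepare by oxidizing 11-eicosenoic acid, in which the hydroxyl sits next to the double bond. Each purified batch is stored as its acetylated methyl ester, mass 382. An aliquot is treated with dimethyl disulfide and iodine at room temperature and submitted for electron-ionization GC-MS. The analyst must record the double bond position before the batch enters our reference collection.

The dominant derivatives of an allylic acetate are two isomeric thioethers that still contain a double bond, so ordinary adduct tables do not apply.

1. Allow four days, because overnight conversion is slight.
2. Extract m/z 370 first, because replacing acetate with methylthio removes 12 units. Tris(methylthio) products at 464 reach only about a quarter of the mixture. That estimate is thinly supported, so recheck it when conditions change.
3. Subtract 86 from the thioether fragments, or 60 from the tris fragments, to obtain the masses flanking the allylic unit. Thioether ions at 185 and 271 indicate carbons 11 to 13.
4. Examine the whole peak, because the isomers overlap. Finding both does not show that the batch is impure.
5. Hydrogenate another aliquot over Adams' catalyst before any hydrolysis. Alpha cleavage then locates the acetoxy carbon, leaving the unit's other two carbons as the original alkene.
6. For unacetylated batches, expect mainly the bis(methylthio) adduct after one day. Omit acetonitrile/HCl hydrolysis, because it destroys this adduct and leaves chiefly thioethers.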